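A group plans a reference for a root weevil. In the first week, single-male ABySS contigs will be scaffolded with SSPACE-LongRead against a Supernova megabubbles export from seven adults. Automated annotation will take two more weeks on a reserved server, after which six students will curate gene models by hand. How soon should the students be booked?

Computing queues usually threaten such timetables, but the server is reserved.

The schedule depends instead on a template that contains alternative versions of the same regions. Building on such a template can turn those alternatives into separate loci, which every later step inherits.

Megabubbles output includes both phased haplotypes, and pooling probably compounds this. Many or most complete BUSCOs are likely to be falsely doubled, and the students would spend their time curating alleles as paralogues.

Book them only once the guide has been replaced, since its redundancy can enter the result however clean the contigs are. Allow time to sequence one adult, export in pseudohap2 style, and take one pseudo-haplotype. Allow more to test it for remaining allelic copies, shown by duplicated BUSCOs, half-depth regions and length beyond that adult's k-mer estimate. Run Purge Haplotigs and retest if necessary. Curation can start three weeks after the guide passes.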